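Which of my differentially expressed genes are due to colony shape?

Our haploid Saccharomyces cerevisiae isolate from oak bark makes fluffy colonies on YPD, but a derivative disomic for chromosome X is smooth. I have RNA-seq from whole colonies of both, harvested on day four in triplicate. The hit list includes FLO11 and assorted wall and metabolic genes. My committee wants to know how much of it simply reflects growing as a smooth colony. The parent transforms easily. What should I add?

Best answer: A colony can lose its structure with very little change in expression. Whatever smoothness does cause should turn up in every equally smooth mutant, so the mutant with the smallest response gives your best estimate.

That makes the tempting choice, flo11Δ, misleading on its own. Removing this adhesin alters many genes and even represses its upstream regulators TEC1 and MGA1. An aneuploid with low FLO11 can share much of that response for reasons other than shape.

1. Delete the wall gene CIS3 in your euploid parent as the morphology control. Separately delete FLO11 to probe Flo11 loss. Keep two independent isolates of each, and try other structural genes if cis3Δ remains fluffy.
2. Grow and sequence these together with the parent and disome. Leave chromosome X out of normalization, compute log2(strain/parent), and subtract one from the disome's chromosome X values.
3. Confirm that cis3Δ retains most of its FLO11 expression. Roughly two thirds of the parental level is reasonable.
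4. Take the quietest of the equally smooth mutants as your estimate, remembering that it may have side effects too.
5. Plot each deletion against the disome and compare the sizes of the strongest changes. Genome-wide correlations can be nearly equal even when only one deletion reproduces those changes.
6. Call similar changes in all smooth strains candidate morphology effects. If your disome represses FLO11, describe those shared only with flo11Δ as consistent with reduced Flo11. Some could be regulators that help cause smoothness. Changes unique to the disome suggest other effects of its genotype.

The evidence is limited to whole colonies of one background on rich medium, so do validate cis3Δ in yours. Both deletions may keep irregular edges, and bulk RNA can miss local responses. Flo11 signaling is only inferred, and restoring FLO11 expression in the disome would help test whether its repression drives the overlap.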